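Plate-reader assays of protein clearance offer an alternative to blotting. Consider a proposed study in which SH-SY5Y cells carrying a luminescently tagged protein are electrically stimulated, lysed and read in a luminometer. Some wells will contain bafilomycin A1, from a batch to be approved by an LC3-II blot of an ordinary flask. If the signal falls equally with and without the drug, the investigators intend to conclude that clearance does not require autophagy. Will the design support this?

The design cannot support that conclusion, because it never establishes inhibition in the stimulated wells. Electrical stimulation of bafilomycin-treated SH-SY5Y cells can reduce LC3-II to approximately the vehicle value. This happens in the culture, whatever instrument later measures the target, and an unstimulated flask gives no warning of it.

The reporter line should be tested in the actual plate format under four conditions: stimulated with drug, stimulated with vehicle, and an identically handled sham for each. The drug remains present throughout, and all wells are harvested when stimulation finishes. LC3-II is blotted from wells matched to those read for luminescence.

Each drug value is then compared with its own vehicle. An absent rise in the shams calls for troubleshooting the drug or assay. A clearly reduced rise under stimulation leaves inhibition unconfirmed. Once cell damage is excluded, a different dose and then a different blocking method are worth trying, each subject to the same test.

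The investigators should count persistent signal loss against autophagy only when the LC3-II rise is clear and at least as large in stimulated wells as in shams.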